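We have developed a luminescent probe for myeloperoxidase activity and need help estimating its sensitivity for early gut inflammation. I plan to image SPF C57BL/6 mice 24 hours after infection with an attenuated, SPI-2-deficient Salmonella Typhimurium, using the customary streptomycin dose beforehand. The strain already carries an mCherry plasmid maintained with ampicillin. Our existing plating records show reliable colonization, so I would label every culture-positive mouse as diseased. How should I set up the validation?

First make sure that your positive group has colitis. With streptomycin, a SPI-2 mutant can reach 10^9 CFU/g while the cecum remains nearly normal at 24 hours, regardless of intact SPI-1. A correctly dark image would then count as a miss.

1. Confirm the reporter strain's existing ampicillin resistance.
2. In place of streptomycin, give all mice, including mock-infected controls, one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. This is the key change, as it can increase day-one fecal lipocalin-2 roughly a hundredfold.
3. After 24 hours, collect baseline feces and administer 5 × 10^7 CFU or vehicle orally.
4. Image a day later. Define disease by lipocalin-2 rising from a low baseline to well above 200 ng/g, supported by blinded cecal histology.
5. Using a preset signal cutoff, calculate sensitivity as probe-positive inflamed mice divided by all inflamed mice.

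The benefit depends on the microbiota and has not been widely replicated. Run a pilot in your colony with the actual mCherry strain, because plasmids can alter virulence.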